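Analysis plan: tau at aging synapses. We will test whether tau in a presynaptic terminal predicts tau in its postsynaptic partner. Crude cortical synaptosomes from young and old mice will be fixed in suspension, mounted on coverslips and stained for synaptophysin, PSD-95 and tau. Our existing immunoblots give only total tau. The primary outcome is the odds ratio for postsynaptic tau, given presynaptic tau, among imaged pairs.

False pairs would distort this ratio. Because formaldehyde clumps suspended synaptosomes even with brief, cold fixation and quenching, we will fix in PBS with 2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes. After quenching with 50 mM glycine, the negatively charged particles will attach to polylysine-coated glass for one hour without centrifugation.

Unfixed synaptosomes also aggregate, so we will minimize pelleting and delays. Evidence for EGS is qualitative. Before calculating odds ratios, we will examine separately dyed aliquots mixed before processing, treating double-positive particles as suspected aggregates.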